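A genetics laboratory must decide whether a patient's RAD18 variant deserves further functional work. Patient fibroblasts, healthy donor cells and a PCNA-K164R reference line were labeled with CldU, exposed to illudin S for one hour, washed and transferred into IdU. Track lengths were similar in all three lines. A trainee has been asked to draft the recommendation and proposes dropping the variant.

A quick report would call the variant harmless using an assay that also missed a known tolerance defect.

**1. Why might defective cells have looked healthy?**

IdU was supplied before the drug's effect had developed. Replication continues to deteriorate for hours after illudin S is removed, probably because the compound needs reduction before it can damage DNA.

**2. How should the measurement be repeated?**

The decisive change is a three-hour rest. Use 25 µM CldU for 30 minutes, wash, and treat for an hour at 50 ng/ml. Wash, rest the cells without drug or label, then supply 250 µM IdU for 30 minutes and harvest cold. Accept that tracks can no longer be assigned to shared forks, and divide the IdU median length by the CldU median length.

**3. When can the laboratory make its recommendation?**

It can proceed once identically timed vehicle samples give ratios near one and the treated reference clearly falls below donor cells. Reproducible shortening in patient cells would then justify follow-up. Support for exactly three hours is slight, so the laboratory should also check zero and one hour.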